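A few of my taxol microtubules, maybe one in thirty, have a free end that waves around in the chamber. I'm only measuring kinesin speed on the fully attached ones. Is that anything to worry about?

No, that's normal. An occasional microtubule has an end that missed the surface anchors, and measuring only the fully attached ones is the right approach and won't bias your speeds.

If it becomes common, use fresh or more concentrated antibody or streptavidin, whichever anchors yours, and allow a few more minutes for binding before the wash. At one in thirty, I'd carry on as you are.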